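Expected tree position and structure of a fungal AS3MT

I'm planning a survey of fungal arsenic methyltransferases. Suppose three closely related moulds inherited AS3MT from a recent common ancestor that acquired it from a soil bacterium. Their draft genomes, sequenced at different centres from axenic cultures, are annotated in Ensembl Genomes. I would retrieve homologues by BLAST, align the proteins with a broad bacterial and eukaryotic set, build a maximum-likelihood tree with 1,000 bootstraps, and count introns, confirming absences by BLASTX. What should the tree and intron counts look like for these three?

A gene transferred once and then inherited vertically records both events. Its closest relatives outside the recipient lineage should be bacterial, while the recipient copies should be closest to one another. It also arrives without spliceosomal introns.

Bacterial DNA in a draft assembly could mimic this pattern, since it too would yield an intronless, bacteria-like gene. Here, however, nearly the same contaminant would have to enter three axenic cultures or their extracts, sequenced at different centres, and survive each assembly. That is unlikely, and contamination would not remove the genuine copies that these moulds are assumed to carry. Finding the gene beside the same fungal neighbours in all three assemblies would readily confirm integration.

Intron gain after transfer is another possibility, because acquired genes gradually take on their host's features. Gain is usually slow on a per-gene basis, though, so a recent acquisition leaves little opportunity. An occasional intron would not contradict transfer, and one at the same position in all three would suggest a gain before they diverged. BLASTX of the genomic locus should show whether the coding sequence is really uninterrupted, independently of the annotation.

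The three proteins should therefore form one well-supported clade with short branches between them, nested among bacterial ArsM sequences near the sampled relatives of the donor and apart from other eukaryotic AS3MTs. Their internal branching should follow the species relationships, although very similar sequences may leave it unresolved, and the exact bacterial sister group may have weaker bootstrap support. The likeliest intron count is zero in each mould, with BLASTX showing a continuous match in one reading frame, whereas long-established eukaryotic homologues will commonly contain introns.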